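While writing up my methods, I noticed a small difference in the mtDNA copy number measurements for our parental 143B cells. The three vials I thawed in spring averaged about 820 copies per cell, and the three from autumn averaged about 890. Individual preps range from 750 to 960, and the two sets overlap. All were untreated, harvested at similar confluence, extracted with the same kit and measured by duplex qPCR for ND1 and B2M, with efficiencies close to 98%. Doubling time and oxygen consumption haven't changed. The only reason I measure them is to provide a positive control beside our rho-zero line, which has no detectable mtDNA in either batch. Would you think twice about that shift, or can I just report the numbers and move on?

Report the numbers and move on. The shift from 820 to 890 is about 8.5%, equivalent to only 0.12 cycles in the difference between ND1 and B2M. That is well within ordinary extraction and qPCR variation, and small beside the spread of your individual preps. The parental cells are there to show that the assay detects mtDNA when it is present, and both batches do that equally well.

I'd pool the six vials and write something like this:

"mtDNA copy number was measured by duplex qPCR for MT-ND1 and B2M, with amplification efficiencies of approximately 98%. Parental 143B cells served as the positive control and contained approximately 855 copies per cell (mean of six independently thawed vials; range 750 to 960). No mtDNA was detected in rho-zero cells in either batch."

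Substitute the exact mean from your raw values, and state how many B2M copies per cell your calculation assumed so that readers can reproduce it. There is no need to mention the seasons or run more samples.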